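After a cold night of dialysis in plain buffer, concentrated oxygen-bound haemoglobin can have a normal spectrum yet fail to bind its partner. It probably generates reactive oxygen that damages its own binding surface, so a real interaction goes undetected.

Waiting can also enlarge a signal. While plant-derived metabolites are being purified from beetle droppings, an amino compound turns spontaneously into a hydroxy compound, whose amount is then overestimated. Both materials continue changing between preparation and measurement.

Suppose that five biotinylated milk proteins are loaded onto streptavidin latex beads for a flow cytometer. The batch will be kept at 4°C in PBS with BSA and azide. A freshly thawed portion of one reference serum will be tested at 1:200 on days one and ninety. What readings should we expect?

Again, a long pause separates making from measuring.

| Case | What waits | What may follow |
|---|---|---|
| Dialysis | Haemoglobin | Binding is lost |
| Purification | Amino metabolite | Its product accumulates |
| Bead storage | Milk protein | Antibody sites vanish or appear |

We should suspect that some readings will differ, falsely suggesting a changed serum, though we cannot say which or in what direction. On magnetic Luminex beads, weeks of refrigeration can send signals either way, especially for biotinylated antigens. Protein instability is probably responsible.

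Those beads tolerate one freeze-thaw in ordinary buffer, so the remedy there is to freeze single-use aliquots at −80°C immediately after coupling. Try this with the latex beads, comparing frozen and refrigerated sets after 24 hours by triplicate serum titration. Look for overlapping curves and variation below about 10%. Couple any failing protein fresh in small batches, and follow the rest with reference serum on every run.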